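Two bottles of pectin sold as differing in methylation may also differ in chain length. Pectin-cutting enzymes often work faster on the shorter products, probably because of their size, although that link is only a correlation. An apparent taste for methylation may thus reflect a trait that merely came along with it.

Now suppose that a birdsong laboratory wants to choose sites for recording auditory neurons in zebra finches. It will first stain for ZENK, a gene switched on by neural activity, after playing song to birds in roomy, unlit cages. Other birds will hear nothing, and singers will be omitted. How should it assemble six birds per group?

What comes along with song is exercise. Half or more of the finches may hop during playback, darkness notwithstanding, so the groups differ in movement much as the bottles differ in chain length. Here, though, the extra influence is established: hopping induces ZENK around the brain's song-control centres even in deaf birds. A simple comparison could send the electrodes into movement areas.

The enzymologist can compare pectins of similar size, and the bird laboratory should compare equally still animals. That means filming in infrared and counting hops, steps and wing movements, blind to treatment, from an hour before the session to its end. A limit taken from resting controls, fixed before any tissue is viewed, decides who enters either group. A pilot should establish how many stay awake, quiet and below that limit. Keeping six listeners may well mean testing twelve or more.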